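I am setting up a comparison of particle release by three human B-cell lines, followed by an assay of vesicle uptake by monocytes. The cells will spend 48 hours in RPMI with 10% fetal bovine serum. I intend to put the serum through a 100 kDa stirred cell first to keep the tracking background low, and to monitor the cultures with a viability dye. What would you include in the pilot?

Make the serum preparation the main subject of the pilot. Your membrane will remove the bulk of the protein, and a B-cell line can give lower metabolic readings in such serum even at 10%. A viability dye will miss slowed growth, so count cells.

Prepare an alternative by stirring 10 mL of 50% w/v polyethylene glycol (PEG) 6000 into 40 mL of serum. Chill overnight at 4°C, pellet at 1,500 × g for 30 minutes and sterile-filter the supernatant. Expect comparable particle removal with roughly quadruple the protein. At 5% this sustains adipose stem cells, though B cells, or a 10% supplement, may behave differently.

Grow each line for 48 hours in untreated, filtered and PEG-treated serum. Try the last at 5% and 10%, which supply 4% and 8% original serum, with untreated controls to match. Count particles with and without cells, and add a PEG-only condition to the uptake assay.

Take forward a PEG medium if all three lines grow normally and uptake is undisturbed. Failing that, use serum ultracentrifuged at 25% strength for 18 hours at 120,000 × g.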